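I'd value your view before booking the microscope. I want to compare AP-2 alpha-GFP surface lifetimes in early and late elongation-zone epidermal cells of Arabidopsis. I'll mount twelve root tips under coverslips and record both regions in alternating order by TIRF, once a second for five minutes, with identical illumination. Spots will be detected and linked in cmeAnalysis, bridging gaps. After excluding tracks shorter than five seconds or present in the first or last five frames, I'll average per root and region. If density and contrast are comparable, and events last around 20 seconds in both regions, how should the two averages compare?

An AP-2 event becomes a number by entering the evanescent field, rising above the detection threshold, being linked across frames and surviving the filters. A false regional difference requires one of those steps to treat the two regions unequally.

At detection, dim beginnings and endings are left behind. At linking, missed frames can split one event, while gap closing can join neighbours. These errors depend mainly on contrast and density, which are comparable here, and illumination is identical. Splitting one track in ten would lower the mean by about 9%, but it would do so in both regions. Automation may therefore shift the absolute lifetime relative to manual tracing without creating a difference.

Growth could act unequally, because it carries cells nearer the tip across the field faster. Even a rough 3 µm per minute is only 50 nm per frame, normally under a pixel and well within a linking radius of a few pixels. A 20-second spot would travel about 1 µm, so few would leave the field. Mounted tips probably move less, and drift or focus loss severe enough to break tracks would be visible in the movies.

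At filtering, the five-second cutoff removes brief events and raises the mean, while excluding tracks at the movie's ends preferentially removes long ones. Within a usable window of about 290 seconds, a 10-second event is only about 8% likelier to be retained than a 30-second one. Both effects are modest and shared, provided the distributions have broadly similar shapes.

The two averages should be about equal, each within a few seconds of 20, with paired differences across the twelve roots scattered around zero. Alternating the order balances time under the coverslip, and the session can be booked as planned, using the same tracking settings for both regions.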